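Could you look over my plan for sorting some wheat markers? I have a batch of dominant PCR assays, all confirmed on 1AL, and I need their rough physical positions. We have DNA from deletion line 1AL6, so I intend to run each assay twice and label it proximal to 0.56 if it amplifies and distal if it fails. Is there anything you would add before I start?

Add 1AL1 (0.17) and 1AL3 (0.61), and take your bins from them. Line 1AL6 keeps some distal markers that 1AL3 lacks, and PCR finds surviving sequence wherever it sits, so duplicates would only repeat a false proximal call.

A product in both added lines means centromere–0.17, in 1AL3 alone means 0.17–0.61, and in neither means 0.61–1.00. Evidence on 1AL6 is thin, so include several known distal markers and check that each shorter arm lacks everything the longer arms lack. Until then, leave anything amplifying in 1AL6 unbinned.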